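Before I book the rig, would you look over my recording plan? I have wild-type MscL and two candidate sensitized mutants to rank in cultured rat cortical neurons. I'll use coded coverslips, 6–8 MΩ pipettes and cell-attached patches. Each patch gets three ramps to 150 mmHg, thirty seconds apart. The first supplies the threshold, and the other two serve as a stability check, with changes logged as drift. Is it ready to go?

You are treating the first trial as the true one, in a preparation that the trial itself can alter. Where a stimulus passes through something that loosens with use, later readings may reflect the detector better than the first does. A rule against drift then throws away the informative part.

Your suction acts on membrane backed by cytoskeleton, which probably resists stretching at the outset. A sensitive mutant whose threshold fell on the third ramp would be logged as unstable, and its high first value would enter the ranking. All three constructs could look alike even if they differ considerably.

I would change the plan. In these patches, early cycles often evoke partial responses whose thresholds barely differ between variants, and the mutation's effect shows in the full responses that develop later. This is known for only one mutant, but your design could not rule it out.

Try about ten cycles, fixing the ramp rate, rest interval and maximum count in a pilot. With variant and pressure concealed, label each sweep as partial (bursts of small events) or full (larger, less noisy, closing sharply on release). Discard any that fail to regain baseline. Plot threshold against cycle to see whether the full responses have stabilized, and rank the constructs on each cell's mean full threshold.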